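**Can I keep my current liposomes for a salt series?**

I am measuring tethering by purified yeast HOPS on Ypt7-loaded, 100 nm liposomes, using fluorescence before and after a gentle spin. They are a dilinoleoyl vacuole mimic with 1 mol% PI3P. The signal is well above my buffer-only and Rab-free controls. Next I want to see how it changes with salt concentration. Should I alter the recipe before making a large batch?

**Best answer:** Your signal arises when a tether joins liposomes into clusters large enough to pellet, removing their dye from the supernatant. The customary lipids become a problem when that tether is yeast CORVET, which needs roughly 10 mol% PI3P within the full dilinoleoyl background. You are using HOPS with Ypt7, which tethers membranes of varied composition, so keep your recipe and save the PI3P. At each salt concentration, calculate 1 − (fluorescence left in the supernatant / starting fluorescence) and compare it with both controls in matching buffer.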